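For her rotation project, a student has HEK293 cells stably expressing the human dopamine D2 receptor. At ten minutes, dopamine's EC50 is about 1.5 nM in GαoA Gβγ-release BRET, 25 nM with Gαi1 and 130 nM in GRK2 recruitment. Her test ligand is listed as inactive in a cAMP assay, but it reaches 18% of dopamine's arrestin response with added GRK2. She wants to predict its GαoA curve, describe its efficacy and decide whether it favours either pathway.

**Question 1. Use dopamine's potencies to predict the ligand's GαoA plateau. How high will it be?**

She should predict 95-100% of dopamine's maximum. Dopamine is nearly ninety times more potent at GαoA than in GRK2 recruitment, indicating enough spare receptors for weak activation to saturate the sensor. The arrestin signal shows that her ligand is an agonist despite its cAMP listing. A compromise guess of 50-60% would probably be some forty points too low. She should expect its EC50 to shift less between assays than dopamine's, test up to about 10 µM, and fit without fixing the maximum.

**Question 2. How should she judge efficacy?**

She should use Gαi1 activation or arrestin recruitment, where lower amplification keeps maxima apart. Read times must match because binding kinetics can imitate bias, and GRK2 levels must be controlled because extra GRK2 boosts arrestin recruitment. Saturation is not found in every laboratory, and lower expression, earlier reads or native tissue may restore partial responses. She should therefore include aripiprazole. If it equals dopamine at GαoA, those plateaus cannot rank efficacy.

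**Question 3. Would a full GαoA response with weak arrestin recruitment establish bias?**

No, because an unbiased weak agonist can produce that pattern. She should fit each pathway globally to the operational model:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here A is concentration, τ is efficacy and KA is the functional dissociation constant. The system maximum Em and slope n are shared across agonists. Within each pathway, she subtracts dopamine's log(τ/KA) from the ligand's, and she claims bias only if these normalised values differ significantly between pathways. She should repeat the comparison with Gαi1, since apparent bias can depend on the G protein chosen. If a pathway gives no detectable response, bias remains unquantified.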